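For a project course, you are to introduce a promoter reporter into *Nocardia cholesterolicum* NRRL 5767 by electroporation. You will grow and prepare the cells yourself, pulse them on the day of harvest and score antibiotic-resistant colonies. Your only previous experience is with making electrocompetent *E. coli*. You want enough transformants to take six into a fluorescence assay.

**1. Which familiar habit should you drop?**

Drop the ice-cold washes, which leave this strain giving very few transformants. Preparations washed at room temperature give many more. Wash three times in deionized water and once in 10% glycerol, all at room temperature. Resuspend the cells from 100 mL of culture in 0.75 mL of 10% glycerol, place them on ice and pulse immediately. Several micrograms of plasmid should give tens of colonies.

**2. The cells tend to clump less this way. Does that explain the gain?**

Nobody has tested that explanation, and temperature could act on the cell envelope directly. Without a side-by-side comparison, other differences in preparation may also play a part. Assess your cells by their transformants, however they look.

**3. What if a classmate's different strain transforms poorly after cold washes?**

Split one culture equally between the two wash temperatures. Match final volumes, chilling, DNA, pulse and recovery, and include no-DNA controls. Count colonies, verify several by PCR and repeat with independent cultures. Switch only if room temperature wins consistently.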